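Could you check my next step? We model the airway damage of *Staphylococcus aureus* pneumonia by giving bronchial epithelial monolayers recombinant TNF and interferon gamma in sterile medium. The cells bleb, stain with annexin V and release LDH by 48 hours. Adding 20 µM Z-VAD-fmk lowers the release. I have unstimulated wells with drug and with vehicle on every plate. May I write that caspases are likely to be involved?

Yes. That reading becomes unsafe when epithelial cells contain live *S. aureus*, because Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes similar-looking death. Your cells received only cytokines in sterile medium, so there is no bacterial enzyme to inhibit.

Proceed normally. Subtract the matching unstimulated value from each reading, calculate 1 − (drug LDH / vehicle LDH), and summarize across independent experiments. Report that the protection supports caspase involvement, noting that the compound can also affect host cathepsins and calpains. You need no bacterial controls.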